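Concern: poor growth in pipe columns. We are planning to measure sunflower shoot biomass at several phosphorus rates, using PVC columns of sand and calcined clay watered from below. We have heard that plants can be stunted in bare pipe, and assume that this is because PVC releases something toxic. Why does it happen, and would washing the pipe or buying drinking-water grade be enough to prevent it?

**What happens.** Wick-watered soybean in sand and calcined clay grows poorly and roots shallowly in bare PVC. With polyethylene sleeves, it stays healthy and sets seed. Sunflower may or may not respond similarly.

**Why it happens.** The cause has not been identified. A toxic release is a guess, and the benefit of a sleeve does not prove it. You therefore cannot count on washing or a different pipe grade as a cure.

**What to do.** Fit open-bottomed polyethylene sleeves before filling, even for a shoot-only harvest. Stunting could otherwise mask the phosphorus response. Grow sunflowers to maturity in your clay too. In the soybean system, Safe-T-Sorb supports healthy plants, while Turface wicks well but leaves them spotted and often dead.

To evaluate washed or higher-grade pipe, randomize about five bare columns of it among five lined ones, with the same fertilizer and generous watering. Assess shoot mass, rooting depth and leaf condition at maturity. Run the phosphorus series in sleeves unless the two sets clearly grow equally well.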